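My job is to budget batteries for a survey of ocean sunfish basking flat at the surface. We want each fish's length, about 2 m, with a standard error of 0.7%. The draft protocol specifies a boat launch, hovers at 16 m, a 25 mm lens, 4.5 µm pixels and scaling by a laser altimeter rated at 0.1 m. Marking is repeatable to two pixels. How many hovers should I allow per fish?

The count depends on the scatter of one measurement, and each measurement inherits the fractional error of a range taken from close by. A few extra decimetres hardly matter over a long range, but over a short one they can swamp everything else. Required replication then rises with the square of the scatter.

On the altimeter's rating, one hover would just meet the target. If height is really uncertain by 0.35 m, each length scatters by 2.2%, and I need about ten. I could come home with a tenth of the necessary data.

That larger figure is plausible. Dolphin lengths tighten two- to threefold between 16 m and 40–50 m, probably because effective height error is 0.3–0.4 m. I can only suspect the same over sunfish, but at 45 m it would contribute 0.8%, and marking another 0.8%. Together they make about 1.1%, which calls for three hovers.

I'll provisionally budget three separate hovers at 45 m, since frames in a burst may share one height error. Before fixing the battery order, I'll fly repeatedly over a 2 m floating panel at 16, 30 and 45 m, and recalculate from the observed spread. The first few fish will tell me whether indistinct outlines require more.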